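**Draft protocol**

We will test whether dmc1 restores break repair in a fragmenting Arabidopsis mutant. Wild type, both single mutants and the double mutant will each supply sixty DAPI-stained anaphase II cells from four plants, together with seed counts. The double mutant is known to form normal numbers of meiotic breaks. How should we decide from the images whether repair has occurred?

**Comments**

Clean chromosomes might merely mean that nothing was ever cut, but break formation is established here. Simple inspection would be using appearance as evidence of function, which misleads if a revealing stress is still to come. In meiosis I, broken univalents can pass as whole, probably because sisters remain attached.

Your cells are at anaphase II, however, so sisters have already parted and fragments are free to show. Ordinary visual scoring is appropriate.

1. Count fragments and bridges in each cell, without treating unequal numbers of whole chromosomes as damage.
2. Compare genotypes using plants as replicates.
3. Conclude that repair is restored if fragmentation is near the dmc1 level, with the seed counts in agreement.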